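Extra plasmid DNA often fails to improve weak expression in primary blood vessel cells. The cells probably recognise the DNA as foreign and mount an immune response that suppresses the introduced gene. Inhibiting the kinases that relay such alarms throughout the first day raises expression.

Freshly replated MC3T3-E1 bone precursor cells show the stress signal Xbp1 splicing without any drug. It accompanies their spreading, possibly through membrane tension, and is gone by the next day. In each case, something that looks like a trait of the cells appears to be their answer to a routine procedure.

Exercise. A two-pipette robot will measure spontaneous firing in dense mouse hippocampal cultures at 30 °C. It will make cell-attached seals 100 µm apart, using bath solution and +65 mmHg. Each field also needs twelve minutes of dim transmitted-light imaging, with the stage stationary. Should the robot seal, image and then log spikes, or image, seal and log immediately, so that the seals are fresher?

Solution. The second order puts a manipulation right before the measurement, where any reaction will be counted as ordinary activity. The pipette's push corresponds to DNA delivery or replating, and spike rate to expression or splicing, though the pathways differ.

In rat cortical cultures, approaching and sealing produce a calcium wave that makes responding neighbours more excitable for minutes. This happens with bath solution in the pipette and leaves input resistance unchanged. We should suspect, without assuming, that immediate logging would overstate firing in these warmer mouse cultures too.

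Choose the first order. An inhibitor helps with plasmids, but neither tetrodotoxin nor synaptic blockers stop this wave, so rely on recovery, as with replating. Program the lowest pressure that keeps tips clean, and require 10 minutes between the last approach, including retries, and logging. Imaging can fill that gap. In pilot fields, count spikes minute by minute from sealing onward, and extend the gap if rates are still drifting when imaging ends.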